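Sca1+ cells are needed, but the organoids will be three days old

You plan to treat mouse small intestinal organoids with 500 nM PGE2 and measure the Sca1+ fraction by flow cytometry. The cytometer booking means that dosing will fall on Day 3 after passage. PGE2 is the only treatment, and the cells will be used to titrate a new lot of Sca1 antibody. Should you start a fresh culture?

Keep the culture you have. Dosing on Day 3 causes trouble when you are searching for something that enhances PGE2: melatonin does so after pretreatment on Day 1, but not on Day 3, even though the PGE2 control works. Your experiment has no enhancer to miss. PGE2 alone still induces Sca1+ cells in established organoids, although less strongly than in young ones, and a stainable population is all that you need. Dose on Day 3, keep a vehicle well of the same age for comparison, and titrate the antibody as usual.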